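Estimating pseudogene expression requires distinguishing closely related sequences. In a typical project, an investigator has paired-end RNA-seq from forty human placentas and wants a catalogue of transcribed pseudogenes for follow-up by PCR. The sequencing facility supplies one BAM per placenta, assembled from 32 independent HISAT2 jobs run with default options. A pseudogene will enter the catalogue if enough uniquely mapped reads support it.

Before applying a threshold, establish whether the supporting reads remain unique when the library is aligned in one process. HISAT2 accumulates splice sites from the reads it has already handled, and their main effect appears to be exposing further candidate locations. A job given a small share of the library misses some of them. A read matching both a processed pseudogene and its spliced parent could thus be credited to the pseudogene alone. Filtering for uniqueness cannot remove it, because the competing placement was never reported.

Realign a representative placenta without splitting. Match reads by name and mate, and count those unique in the supplied file that now multimap or change position. Then compare support for each candidate. Across a library, splitting may inflate unique reads by about 2% and remove around a tenth of secondary alignments, while leaving alignment rate nearly constant. Those estimates are provisional and do not predict the effect at any particular locus. If candidates lose support, realign the whole collection unsplit before choosing PCR targets.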